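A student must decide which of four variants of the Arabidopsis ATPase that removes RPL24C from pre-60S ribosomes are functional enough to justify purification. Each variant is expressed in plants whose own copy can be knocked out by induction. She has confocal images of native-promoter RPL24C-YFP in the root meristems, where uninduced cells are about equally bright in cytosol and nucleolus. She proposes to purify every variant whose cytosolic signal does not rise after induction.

The telling detail is that the cytosol matches the nucleolus before anything has been knocked out.

**1. Why could her rule select dead variants?**

In Arabidopsis, unlike yeast or human cells, failed release lowers cytosolic RPL24C-YFP. Fluorescence counts both free and particle-bound molecules, so it can drop while the bound pool grows. An inactive variant would pass her test.

**2. How should she judge rescue?**

She should use YFP-NOG1-1, which is normally nucleolar and, by inference from yeast, is released only after RPL24C. About three days after induction, she should measure background-subtracted mean cytosolic intensity at fixed settings, including uninduced roots and a knockout with no variant. That knockout should gain signal, whereas a working variant should stay near the uninduced level. No established cutoff exists, so the spread among control roots must supply one.

**3. What should she confirm before choosing?**

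Other maturation faults could also strand NOG1-1. She should compare cytosolic 60S gradient fractions from day-six callus by mass spectrometry, normalized to total signal. Failed rescue should enrich RPL24C, NOG1-1 and BUD20 over controls.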